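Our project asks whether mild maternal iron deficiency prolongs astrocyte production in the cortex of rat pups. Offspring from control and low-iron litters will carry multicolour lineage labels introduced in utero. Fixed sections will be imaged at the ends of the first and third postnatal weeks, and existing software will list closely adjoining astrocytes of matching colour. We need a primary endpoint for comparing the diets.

Use the percentage of labelled astrocytes that incorporate EdU as the primary endpoint, with Ki67 as confirmation. Give EdU 24 hours before each collection, average pups within litters, and test whether the decline with age differs between diets.

Adjoining sisters are an unsafe substitute. In mouse cortex, these doublets contain roughly 20% of labelled astrocytes on postnatal days 4, 7 and 21 alike, although division all but ceases. Maturing sisters separate less and apparently often stay neighbours. A diet that merely restricted movement could therefore look as though it extended proliferation.

Retain doublets as a secondary, spatial endpoint. Identify relatives by rare colour and proximity, measure the mean nuclear diameter in rat tissue, and report the percentage of labelled astrocytes with a sister inside that distance in three dimensions.

The mouse pattern is not established for rats or iron deficiency. Check it in both diet groups by adding an earlier collection and a 48-hour EdU interval, then comparing sister spacing. Claim prolonged production only if the division markers remain elevated.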